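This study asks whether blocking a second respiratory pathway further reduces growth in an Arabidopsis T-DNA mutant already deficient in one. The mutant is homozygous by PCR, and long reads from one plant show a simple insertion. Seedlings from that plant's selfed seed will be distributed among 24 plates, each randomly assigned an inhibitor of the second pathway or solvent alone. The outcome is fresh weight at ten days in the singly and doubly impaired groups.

No further sequencing is planned. Separately bred lines sharing an insertion need individual checks because their founders may have carried different rearrangements beside it. Here both groups come from one seed lot and are formed by randomisation, so flanking structure cannot differ systematically between them.

The plate will be the experimental unit. We will compare log mean seedling weight per plate using Welch's t-test, then back-transform the difference to report the inhibitor-to-solvent ratio and its 95% confidence interval. This estimates the inhibitor's effect in this line.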